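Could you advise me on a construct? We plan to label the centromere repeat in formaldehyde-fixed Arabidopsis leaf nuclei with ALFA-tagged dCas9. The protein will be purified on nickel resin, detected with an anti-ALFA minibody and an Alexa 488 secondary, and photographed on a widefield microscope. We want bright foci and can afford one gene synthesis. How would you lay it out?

Your brightness will come from repeated binding sites attached to a protein that has its own job to do. That makes the number of repeats the main decision.

Such arrays needn't repay every addition equally. A few neighbouring sites may be too cramped to hold several large detectors, while a very long array may hinder the protein carrying it. Both explanations are tentative, and the useful range has to be found by experiment.

For you, the sites are ALFA tags, the detectors are two layers of antibody, and the carrier is dCas9. Keeping the arrays short to protect it would give away signal, but ordering the longest arrays you can afford could also leave you with poor pictures.

With this detection, three tags in a row are no brighter than one. From three to twelve, signal rises almost in proportion, so six at each terminus gives about twice the signal of three at each. Twelve at each terminus labels more weakly, with more background.

Order six ALFA tags, dCas9, six more ALFA tags and a histidine tag, in that order. Put five-residue glycine-serine linkers between the copies to match the best tested design. They add no measurable brightness themselves, so keep all twelve tags.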